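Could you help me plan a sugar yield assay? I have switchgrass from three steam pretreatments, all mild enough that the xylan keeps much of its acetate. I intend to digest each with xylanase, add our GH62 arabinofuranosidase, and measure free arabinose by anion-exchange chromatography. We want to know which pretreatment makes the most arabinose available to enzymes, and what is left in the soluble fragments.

Split each xylanase digest so that a GH51 arabinofuranosidase gets a portion of its own. Give one portion 2 μM GH62, another 2 μM GH51 and a third only buffer. Incubate for 24 h at 21 °C, then subtract the buffer portion's free arabinose from each yield.

The reason comes from short fragments of alkali-treated grass xylan. There, at least one GH62 removes isolated α-1,3-arabinoses but leaves those on consecutive xyloses, while at least one GH51 removes both. Whether acetylated xylan behaves this way is not established. If yours does, GH62 alone would understate what enzymes can release.

Next, test your two preparations, because labs have not all seen the same behaviour. Run the same three treatments on a mixture of two known arabinosylated xylotetraoses, one with an isolated arabinose and one with an adjacent pair. Watch the starting peaks, since both give the same linear product. You are looking for GH62 to spare only the pair and for GH51 to consume both. With any other outcome, draw no conclusions about spacing. Repeat the check on characterised acetylated fragments resembling yours, allowing for incomplete debranching by either enzyme.

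If both checks show the difference, try neighbouring side chains as the first explanation for switchgrass peaks that only GH51 cleaves. Confirm this by matching the debranched backbone to a linear standard and locating the original side chains by tandem mass spectrometry, with NMR for ambiguous cases. Use material that has not been through the alkaline eluent, which strips acetate.

For peaks that survive both enzymes, consider arabinose capped with xylose, which neither removes. Test with a cap-removing GH3 xylosidase, such as CgGH3, at 2 μM for 24 h at 21 °C. An unchanged peak could still carry a capping sugar.

For your three pretreatments, set up nine tubes per replicate and rank the yields separately for each enzyme.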